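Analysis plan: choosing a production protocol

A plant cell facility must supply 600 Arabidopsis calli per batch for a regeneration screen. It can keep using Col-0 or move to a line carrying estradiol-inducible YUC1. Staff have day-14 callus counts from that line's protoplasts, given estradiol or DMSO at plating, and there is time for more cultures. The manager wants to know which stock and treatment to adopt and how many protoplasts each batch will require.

Counts like these arise when a small fraction of plated cells divide repeatedly, a process sensitive to auxin. In the transgenic line, YUC1 expression combines native transcription, promoter leak and any induced output. Leak alone can increase callus yield, while heavy induction can erase the gain. The existing estradiol-to-DMSO ratio could therefore lead us to reject the more productive stock. The decision requires Col-0 measured alongside it.

1. Watch a pilot culture to establish when division starts. Schedule additions at plating and just before that point, typically days 0 and 4, because the later one may yield more.
2. Prepare both stocks in parallel, at equal density and with the normal medium hormones.
3. Keep one untreated well per stock. At each time, treat separate wells with vehicle or 0.1, 1 or 5 µM estradiol, all at 0.1% DMSO, giving 18 wells altogether.
4. Complete three independent isolations. On day 14, calculate E = calli / protoplasts plated, averaging any subsamples within a well.
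5. Contrast the line with Col-0 under all nine treatments, blocking by isolation and adjusting for multiplicity. This step decides whether the line is better, and a win without estradiol counts.
6. Rank doses and times within the line, and confirm that the winner also exceeds untreated Col-0. If uninduced cultures do best, omit estradiol from production.
7. Before crediting YUC1, relate E to RT-qPCR expression and examine an independent line. Check whether a little IAA mimics the gain and whether yucasin lowers callus formation.
8. Calculate the required input as N = 600 / E for the selected condition. Use the lower confidence limit of E to add a margin.

Support for these doses and days comes from a single gene and culture system, and leak differs among lines. We will verify the choice in one full-size batch before committing.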